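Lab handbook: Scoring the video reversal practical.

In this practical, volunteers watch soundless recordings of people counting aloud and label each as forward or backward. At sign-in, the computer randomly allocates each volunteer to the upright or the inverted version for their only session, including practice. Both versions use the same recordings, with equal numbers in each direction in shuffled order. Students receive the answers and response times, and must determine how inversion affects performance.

A hasty comparison of percent correct would confuse poor discrimination with a preference for one answer. Separate them as follows.

1. Confirm what each volunteer saw. When upright and inverted faces alternate unpredictably, orientation may leak into the answer and switching may slow responses, so counterbalanced blocks are advisable. Here nobody sees orientation change, and the standard analysis applies.
2. Find each volunteer's proportion of "forward" labels for forward recordings (H) and backward recordings (F). Both are needed because favoring "forward" raises them together.
3. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, with z denoting the standard normal quantile. The first measures discrimination, and the second measures preference.
4. Average each volunteer's log response times, because raw times are skewed.
5. Compare the groups with independent-samples tests, since each person contributes to only one. Also test each group's c against zero, because both could favor "forward", giving negative values.
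6. Report the differences as effects of orientation, with confidence intervals. This design needs no additional control or caveat about switching.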